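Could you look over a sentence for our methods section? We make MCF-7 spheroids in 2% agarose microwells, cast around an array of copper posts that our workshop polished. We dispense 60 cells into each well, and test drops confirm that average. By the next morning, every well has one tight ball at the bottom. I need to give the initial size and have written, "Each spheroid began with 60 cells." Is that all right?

Those posts had to be pulled out of the gel. Polished or not, they can leave torn walls that snag cells, although agarose itself is non-adhesive. Your tight balls might contain only 30 to 55 cells, with most stragglers stuck for days. That estimate is loosely supported, so check your own wells. At your chosen starting time, focus from rim to floor in several wells per casting, count cells outside the ball, and subtract them from 60. Until then, 60 is a maximum, and you should write, "We seeded 60 cells per well; incorporation was not measured."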